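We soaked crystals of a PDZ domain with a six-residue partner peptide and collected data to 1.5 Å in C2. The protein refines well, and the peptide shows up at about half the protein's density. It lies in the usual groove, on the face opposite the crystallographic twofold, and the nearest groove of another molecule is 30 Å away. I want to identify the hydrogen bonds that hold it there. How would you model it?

Treat this as an ordinary, partly occupied ligand, and keep your present cell and reflection file.

Fractional occupancy causes special trouble when a molecule and its symmetry image claim the same space. Their densities then mix, side chains get assigned to the wrong copy, and an artificial supercell can help to untangle them. With 30 Å between grooves, your bound hexapeptides cannot reach one another. The soak has most likely just left some sites empty.

1. Complete the protein and the solvent outside the groove, and save the difference map calculated before adding the peptide.
2. Build outward from the best-defined anchor residue, stopping where the density ends.
3. Start all peptide atoms at occupancy 0.5 and refine them as one group. Check that their B factors resemble those of the groove.
4. Where groove residues show bound and empty conformations, model both, with occupancies summing to one.
5. Confirm the pose with an omit map, and validate the geometry.

Report only hydrogen bonds for which both partners have convincing density.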